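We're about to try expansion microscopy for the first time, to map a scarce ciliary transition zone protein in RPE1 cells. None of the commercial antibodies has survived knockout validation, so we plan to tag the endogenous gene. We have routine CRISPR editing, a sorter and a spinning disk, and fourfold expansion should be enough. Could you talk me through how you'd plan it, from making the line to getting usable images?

I'd knock in a multi-copy epitope tag and use U-ExM, staining after expansion. Linear epitopes tolerate the denaturation, and extra copies offset the roughly 64-fold dilution.

1. Choose spaghetti monster HA or V5, which carries about ten epitopes, on a flexible linker at the terminus furthest from targeting domains. Make a 3xHA line in parallel in case the bulk disrupts function.

2. Electroporate Cas9 RNP with a donor carrying 500 to 800 bp arms. Expect too little signal for sorting, so include a removable fluorescent or neomycin cassette. Many hTERT RPE1 stocks already resist puromycin.

3. Sort single cells, sequence both alleles and keep two or three clones, ideally homozygous. Check ciliation, ARL13B and tag localisation after 24 to 48 hours of serum starvation.

4. Anchor in 1.4% formaldehyde and 2% acrylamide for five hours at 37 °C. Gel in 19% sodium acrylate, 10% acrylamide and 0.1% bis, then denature in SDS buffer at 95 °C for 90 minutes. Practise on parental cells while the clones grow.

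5. Stain overnight for the tag, acetylated tubulin and CEP290, starting at twice the usual antibody concentration. Include untagged cells.

6. Re-expand and mount cells downwards on poly-lysine glass to stop drift. Use a 60x water objective and 0.2 to 0.3 µm steps, and calibrate expansion against centriole width.

If signal is weak, compare brief cold methanol fixation and shorter denaturation.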